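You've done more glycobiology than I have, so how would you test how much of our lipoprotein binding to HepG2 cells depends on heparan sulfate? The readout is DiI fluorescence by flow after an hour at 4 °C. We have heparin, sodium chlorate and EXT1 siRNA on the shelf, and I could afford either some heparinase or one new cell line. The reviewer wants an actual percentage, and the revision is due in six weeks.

I'd buy heparinase, since it tests your own cells within hours. Treat with heparinases I and III, starting around 5 to 10 mIU/mL each for an hour at 37 °C (one IU is about 600 Sigma units). Then chill, wash and bind as usual, keeping everything cold so heparan sulfate cannot return.

After subtracting autofluorescence, percent dependence is 100 × (1 − treated/mock). Report it with a confidence interval from at least three experiments. Confirm removal with 10E4 staining if you can borrow some, or at least show a dose plateau.

Use EXT1 siRNA at 72 hours as independent support, expecting a smaller effect. Chlorate (25 to 50 mM, 48 hours) is a fallback but affects all sulfation. Heparin also displaces lipoproteins from LDL receptors, so it would overestimate your percentage.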